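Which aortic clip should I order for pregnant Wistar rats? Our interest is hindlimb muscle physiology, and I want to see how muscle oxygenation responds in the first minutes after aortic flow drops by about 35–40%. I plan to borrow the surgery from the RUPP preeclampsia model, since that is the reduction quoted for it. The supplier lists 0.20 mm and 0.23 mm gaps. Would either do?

I wouldn't order either as your working size. In anesthetized Sprague-Dawley dams on gestational day 14, with the ovarian arteries clipped too, a 0.23 mm silver clip takes away about 85% of downstream aortic flow at placement. That figure is established for that preparation only, but you have no grounds to assume Wistars escape it, and 0.20 mm is tighter still.

Find your size in a few pilot dams. Hands-on experience suggests beginning near 0.43 mm. Put a flow probe on the aorta below the clip site, keep anesthetic depth constant, and log ten minutes before and five minutes after clipping. You want the clipped flow to be 60–65% of baseline. Go wider if less remains and tighter if more does. Run shams with the same dissection and the clip on fat, which should give flat traces.

Check blood pressure as well, because the wider clip may not make the dams hypertensive. Order a small range of gaps around 0.43 mm, and use whichever hits your target in your Wistars.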